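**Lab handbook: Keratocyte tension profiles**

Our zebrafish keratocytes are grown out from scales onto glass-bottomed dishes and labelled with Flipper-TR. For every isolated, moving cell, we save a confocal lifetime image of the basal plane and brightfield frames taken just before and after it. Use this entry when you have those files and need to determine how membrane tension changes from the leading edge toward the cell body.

1. Locate front and rear from edge displacement. Keratocytes travel roughly perpendicular to their long axis, and the gradient follows travel.
2. Bin each sector's lifetimes every 0.5 µm by distance d from the nearest edge, so that the profile's shape is visible.
3. **Remove the border at both ends.** Start with 2–3 µm and adjust to where pooled rear profiles flatten. The outer 1–2 µm reads high regardless of protrusion, probably because it includes unattached membrane, which reads about 0.25 ns above attached membrane. An edge-minus-centre value would add this rim to a gradient of only about 0.2 ns.
4. Fit τ(d) = a − G·d from the cutoff to 10–12 µm, shortening the shared window if pooled profiles plateau. Record G in ns/µm, because this extended slope is what reflects protrusion.
5. Repeat with the cutoff 1 µm deeper, and fit the rear too. The window is not validated, so look for a stable G and a negligible rear slope.
6. Describe the result as approximate, because thin keratocyte lamellipodia may blend upper and lower membranes beyond the border.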